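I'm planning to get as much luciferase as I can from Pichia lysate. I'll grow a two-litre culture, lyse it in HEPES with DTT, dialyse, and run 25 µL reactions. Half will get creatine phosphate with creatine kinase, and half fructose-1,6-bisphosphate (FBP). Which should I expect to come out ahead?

You're giving one preparation to two systems with different dependencies, and such contests tend to reward fit to the preparation. Stem-cell-derived lung cells suffer this way: grown with the fibroblasts that primary cells require, they lose markers and seem a poorer imitation than they are.

Your dialysis probably washes out small molecules that glycolysis needs to use FBP, while the kinase system is self-sufficient. So expect creatine phosphate to win, possibly steering you away from your best yield.

Before writing FBP off, prepare lysate without dialysis or gel filtration and compare both again, at 20 mM with 35% lysate. There FBP can give roughly double the creatine phosphate yield, though that rests on little evidence. Putting NAD and phosphate back doesn't seem to do the same job. Leave NAD out of the crude reactions at first, as it can reduce output.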